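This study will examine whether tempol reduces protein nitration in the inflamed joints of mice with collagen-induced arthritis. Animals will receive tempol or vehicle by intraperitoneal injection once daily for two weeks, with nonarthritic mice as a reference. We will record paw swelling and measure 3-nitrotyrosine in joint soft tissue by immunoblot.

The primary comparison will use tissue frozen 30 minutes after the final tempol or vehicle injection. Next-day sampling could miss the effect, because in inflamed skin the signal rebounds within 24 hours despite therapeutic benefit. After confirming that arthritis raises loading-normalized whole-lane intensity, we will compare time-matched treatment groups. Separate 24-hour groups will assess persistence only, and a null result there will not count as drug failure. Because this timing is unverified in joints, we will first check it by sampling early, midway between doses and immediately before dosing.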